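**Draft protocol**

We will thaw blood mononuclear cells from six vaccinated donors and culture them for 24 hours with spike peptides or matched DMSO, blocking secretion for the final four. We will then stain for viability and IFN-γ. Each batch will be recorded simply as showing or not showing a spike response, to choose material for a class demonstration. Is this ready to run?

**Comments**

One marker defines the responders, which invites overcounting whenever other populations can acquire it. In day-long cultures they do: IFN-γ from specific T cells activates mucosal-associated invariant T, γδ and NK cells, which can dominate the signal despite DMSO subtraction or CD69 gating. Measuring specific-cell frequencies would require excluding them or stopping at about eight hours.

This protocol, however, records only whether a batch responds. Bystanders depend on a true peptide response, so they enlarge a signal only where one already exists. Since no frequency or lineage is reported, the answer stands. Run it as drafted.

1. Set up paired peptide and DMSO wells.
2. Block secretion at 20 hours and stain at 24.
3. Gate live IFN-γ+ lymphocytes identically in both.
4. Record a response where peptide clearly exceeds control.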